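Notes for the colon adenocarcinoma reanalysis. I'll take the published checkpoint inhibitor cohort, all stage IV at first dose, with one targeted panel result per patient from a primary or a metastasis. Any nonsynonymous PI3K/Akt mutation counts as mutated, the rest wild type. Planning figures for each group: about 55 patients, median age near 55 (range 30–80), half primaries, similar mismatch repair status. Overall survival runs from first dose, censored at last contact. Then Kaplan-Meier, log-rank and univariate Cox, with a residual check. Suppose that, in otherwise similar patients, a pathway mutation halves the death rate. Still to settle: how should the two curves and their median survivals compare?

The comparison could be distorted if age or sample site differed between the groups and also predicted survival. To erase a twofold effect, though, such a factor would need to be both strongly prognostic and badly imbalanced. Even one that doubled mortality, present in 60% of one group and 40% of the other, would shift the hazard ratio by only roughly 15%. Your groups match on age and proportion of primaries, and everyone is stage IV when the clock starts, so a primary specimen does not mean earlier disease. I would expect little bias from this.

Mismatch repair is the more serious candidate, because deficient tumours accumulate pathway mutations and respond much better to checkpoint inhibitors. That could create a benefit of this size in an unbalanced cohort, but your groups are similar there too.

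The remaining limit is the number of deaths. If roughly 50 to 60 of the 110 patients die during follow-up, an observed hazard ratio of 0.5 would have a 95% interval of about 0.3 to 0.85, and log-rank power would be around 70–75%. A real effect could therefore miss significance, although the expected direction is unchanged.

The mutated curve should lie above the wild-type curve, with a univariate hazard ratio near 0.5 and no systematic time trend in the Schoenfeld residuals. Halving the hazard makes mutated survival the square root of wild-type survival, so about 71% of mutated patients should be alive at the wild-type median. The mutated median falls where the wild-type curve reaches 25%. With a roughly constant death rate, that is twice the wild-type median, for example 24 months against 12. If the curves flatten because of durable responders, the gap will be larger, and the mutated median may not be reached during follow-up. In that case, report it as not reached and give survival at fixed times alongside the hazard ratio.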